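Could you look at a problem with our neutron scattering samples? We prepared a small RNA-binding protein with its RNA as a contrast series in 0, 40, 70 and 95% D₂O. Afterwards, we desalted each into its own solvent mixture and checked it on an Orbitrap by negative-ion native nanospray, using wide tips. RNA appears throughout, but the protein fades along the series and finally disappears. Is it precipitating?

It may still be dissolved. D₂O itself can suppress negative protein ions almost completely, probably through sodium adduction, while RNA is largely unaffected.

Use your 0% sample as the H₂O control. Rerun the series in replicate with equal nominal concentrations and tip sizes, switching polarity on each tip without retuning. Growing sodium ladders and a much steeper signal-to-noise loss in negative mode point to suppression. Then try roughly 1 µm tips, ammonium acetate or in-source activation, which may disrupt complexes. Recovery will be incomplete. Few proteins have been examined this way, so also check the supernatants on a gel.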